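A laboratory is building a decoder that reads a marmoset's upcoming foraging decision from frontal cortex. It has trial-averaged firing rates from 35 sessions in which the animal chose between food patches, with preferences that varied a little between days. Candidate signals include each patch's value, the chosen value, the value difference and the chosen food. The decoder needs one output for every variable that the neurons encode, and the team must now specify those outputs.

A decoder sized from the best cluster-matching score would probably have too few outputs.

Question 1. How is that score obtained?

Answer. Centre responses and candidates, scale them to unit length, and mirror the responses if either sign is allowed. Once clustering is shown to exceed category-free simulations, compare spherical k-means partitions with assignments to the nearest signed variable. Calculate adjusted mutual information (AMI), their agreement corrected for chance, for every candidate subset and cluster count.

Question 2. Why can its maximum omit a real signal?

Answer. Patch values correlate with chosen value, which places their clusters close together. Changing preferences widen those clusters until they may merge. The chance correction also penalises added variables, so a real one can lower AMI.

Question 3. How should the team choose the outputs?

Answer. Fix their number first, from prior evidence or by adding regression variables while each explains at least another 5% of responses. Then take the highest-AMI subset of that size. No general correction factor is known, so simulate known signals with realistic correlations and drift to check recovery.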